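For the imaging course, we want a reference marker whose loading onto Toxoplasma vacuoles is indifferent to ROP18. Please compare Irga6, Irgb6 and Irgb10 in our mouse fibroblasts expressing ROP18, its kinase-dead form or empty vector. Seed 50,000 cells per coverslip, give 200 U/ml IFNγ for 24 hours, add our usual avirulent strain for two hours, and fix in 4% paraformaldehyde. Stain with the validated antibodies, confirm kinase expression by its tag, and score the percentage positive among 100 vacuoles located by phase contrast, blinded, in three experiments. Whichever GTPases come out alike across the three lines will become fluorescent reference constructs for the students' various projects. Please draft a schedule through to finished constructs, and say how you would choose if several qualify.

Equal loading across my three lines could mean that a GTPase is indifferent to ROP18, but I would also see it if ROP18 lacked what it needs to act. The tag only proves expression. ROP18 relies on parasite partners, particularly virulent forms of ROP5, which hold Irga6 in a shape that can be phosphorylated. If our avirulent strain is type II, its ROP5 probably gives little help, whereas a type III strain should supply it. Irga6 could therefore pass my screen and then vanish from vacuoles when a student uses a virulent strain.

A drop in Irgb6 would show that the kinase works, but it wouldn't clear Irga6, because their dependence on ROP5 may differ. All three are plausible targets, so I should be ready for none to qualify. Even with the right partners, would my screen register a partial loss? A vacuole stripped of half its coat still counts as positive. Strong induction might also supply more GTPase than a fixed amount of kinase can modify, hiding a sensitivity that students would meet at lower doses. I need to measure brightness where loading is still rising with IFNγ.

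In weeks one and two, I'll confirm that our strain supplies effective ROP5, switching to type III if necessary, and titrate IFNγ from 0.1 to 200 U/ml in empty-vector cells. Weeks three to six cover the three blinded comparisons at the lowest reliably scorable dose, another on the slope, and 200 U/ml. I'll record background-subtracted intensity per vacuole at fixed, unsaturated exposure alongside the counts. Cloning, sequencing and imaging the fusions take weeks seven to ten.

Only GTPases whose intensity stays within about a fifth of both controls at every dose will qualify. Among several, I'll favour the smallest, most precisely measured change. If none passes, I won't clone any.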